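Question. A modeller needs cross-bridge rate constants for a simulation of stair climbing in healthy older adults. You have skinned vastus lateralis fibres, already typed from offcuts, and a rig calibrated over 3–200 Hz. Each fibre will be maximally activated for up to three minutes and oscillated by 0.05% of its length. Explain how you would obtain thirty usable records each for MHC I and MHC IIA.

Model answer. Instrument lag could distort the rates, but the rig's calibration accounts for that. The less visible issue is whether a restriction learned with other techniques applies to this one. When several stresses act together, damage tends to be blamed on just one, which is then avoided even where the others are slight.

In fast fibres the blame falls on heat, although attachment and imposed movement probably contribute strongly. Avoiding heat here would give the modeller rates too slow for a living thigh, while expecting most IIA fibres to fail would squander tissue.

In fact, both types can sustain about three minutes of maximal activation at 37°C, with only around 5% excluded, given suitable preparation and oscillations this small. I would fix both ends with glutaraldehyde and place fresh T-clips on the fixed parts. After one maximal activation at 15°C, I would relax the fibre, return sarcomeres to 2.65 µm, and warm it over 1–2 minutes before recording at 37°C. Poor fits and tension losses exceeding 10% would be rejected. Allowing a conservative 12% for these, 30/0.88 rounds up to 35 fibres, the same for each type.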